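**Supplying arrested ovaries**

A racing heart at a second social stress test might suggest that the whole response has been reproduced. Yet the repeat can fail to increase rumination, or even reduce it, possibly because the novelty has gone.

Similarly, daily replacement of flavopiridol seems to guarantee that its target kinase stays inhibited in zebrafish larvae. Within days, however, phosphorylation can recover, possibly through feedback that supplies more kinase. In both cases the treatment continues while one of its effects lapses.

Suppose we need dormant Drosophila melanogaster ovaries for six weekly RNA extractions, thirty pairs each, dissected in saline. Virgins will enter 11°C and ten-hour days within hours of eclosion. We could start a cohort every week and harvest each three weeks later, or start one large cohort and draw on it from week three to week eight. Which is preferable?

The single cohort treats short and long exposures as equivalent, although responses tend to fade with time. Cold stands where the stressor and drug stood, and ovarian arrest is the effect that lapses. Later extracts would include yolk-forming ovaries, whose transcripts we would wrongly label dormant.

Stagger the cohorts. In this species, yolk occurs in roughly half of females at one to two weeks, is least common near three, and reappears in about half by six to nine without rewarming. Deep arrest is brief, and each strain needs its own timetable.

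1. Score forty females at each of weeks 0, 1, 2, 3, 4, 6 and 9.
2. Count any chamber at stage 8 or beyond as yolk.
3. Harvest every cohort at the minimum, adjusting the three weeks if necessary.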